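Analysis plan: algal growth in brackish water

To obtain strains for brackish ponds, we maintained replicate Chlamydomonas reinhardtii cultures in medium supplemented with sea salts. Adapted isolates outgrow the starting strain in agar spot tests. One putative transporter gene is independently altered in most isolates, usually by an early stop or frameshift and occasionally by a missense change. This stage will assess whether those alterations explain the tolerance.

The primary test will use precise edits, because apparent nulls can improve growth where full deletion worsens it. Several observed alleles, including a truncating and a missense change, will each be installed at the endogenous locus of the starting strain. Controls will carry any marker used. We will spot tenfold dilutions beside the starting strain and adapted isolates, on the selecting sea salt recipe and standard agar. Matching the corresponding isolate establishes sufficiency. Any deletion is supplementary and will be considered equivalent only if it matches on that recipe, regardless of sorbitol or reporter results.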